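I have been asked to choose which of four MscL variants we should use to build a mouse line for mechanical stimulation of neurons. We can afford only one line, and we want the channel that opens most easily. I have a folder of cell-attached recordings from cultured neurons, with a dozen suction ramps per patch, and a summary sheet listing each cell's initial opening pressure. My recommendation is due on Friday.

I can't choose from that sheet. Initial openings are often partial responses, which can make a sensitive variant look ordinary, probably because the cytoskeleton resists stretch.

With variant and pressure hidden, I'll separate small bursts from full responses, the larger, cleaner currents that drop sharply to baseline on release. I'll rank variants using each cell's mean full-response onset pressure, listing partial values and unconverted patches separately. The evidence for this is slim, so I'll request excised patches from the winner. I'll also flag that early responses may better predict behavior in undisturbed neurons.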